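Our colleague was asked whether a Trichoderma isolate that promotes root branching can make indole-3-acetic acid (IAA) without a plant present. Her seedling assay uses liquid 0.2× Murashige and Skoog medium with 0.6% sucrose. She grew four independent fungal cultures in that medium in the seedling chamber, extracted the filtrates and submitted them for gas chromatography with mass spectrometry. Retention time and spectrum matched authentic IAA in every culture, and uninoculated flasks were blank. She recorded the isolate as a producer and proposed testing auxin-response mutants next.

Her conclusion is sound, and the mutant experiment should proceed. A producer label becomes unreliable when it is earned in rich broth and carried over to a dilute plant medium, where the same fungus may release no detectable IAA even with tryptophan. She grew her cultures in the medium the seedlings use, so she has made no such extrapolation. The matching spectra establish identity, and the blanks exclude the medium as the source. Repeating the work in a second medium would not change the decision.

The record should give the medium, culture age and growth conditions alongside the finding. For the next experiment, she should grow wild-type and mutant seedlings with and without the isolate, randomise the vessels and treat each vessel as a replicate. She should count lateral roots and measure primary root length, then test whether the effect of inoculation differs between genotypes, since the mutants may branch less to begin with. A weaker response would implicate the plant's auxin signalling, although it would not alone prove that fungal IAA drives it.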